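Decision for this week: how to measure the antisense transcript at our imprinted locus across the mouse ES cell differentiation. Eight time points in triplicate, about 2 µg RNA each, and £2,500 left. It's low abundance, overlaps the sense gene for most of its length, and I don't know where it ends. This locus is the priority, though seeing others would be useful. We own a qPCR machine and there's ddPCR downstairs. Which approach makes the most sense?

I'd use strand-specific RT followed by ddPCR, which handles low copy numbers well and should fit your budget. Sequencing all 24 deeply enough probably wouldn't.

1. Choose two amplicons using public stranded ES cell data, preferably near the antisense start and within sense introns or outside the overlap. You don't need to know the 3′ end.
2. DNase treat, then reverse transcribe 200 to 300 ng with tagged antisense-specific primers, using a thermostable enzyme at 55°C and actinomycin D at about 6 µg/ml to limit spurious second strands.
3. Amplify with the tag primer and a gene-specific primer, so self-primed sense cDNA isn't counted.
4. Pilot on early, middle and late RNA with no-RT and no-primer controls. If qPCR gives clean results below about 30 cycles, use that and save money.
5. Run the series, measuring the sense transcript and two references that are stable through differentiation in separate reactions. Put one complete replicate series in each batch.

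Spend what's left on stranded, rRNA-depleted sequencing of two or three pools at about 50 million read pairs each, to show the transcript's approximate extent and other loci. Do this first if public data can't place your amplicons. Avoid poly(A) selection, which can under-recover imprinted antisense RNAs.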